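Stop watching soon enough, and a gradual effect is indistinguishable from none. I've been reading about reactive ceramic bone scaffolds, which can all seem harmless to red blood cells in the customary short test, yet burst very different proportions over a day. Released ions or rising pH may be responsible. Either way, the early reading conceals real differences.

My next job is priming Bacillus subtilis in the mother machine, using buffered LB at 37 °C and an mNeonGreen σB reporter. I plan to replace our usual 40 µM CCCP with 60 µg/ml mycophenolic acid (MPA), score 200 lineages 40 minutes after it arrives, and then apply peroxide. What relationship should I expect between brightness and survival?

I've changed the treatment and inherited the timetable, which will miss anything that develops more slowly than the original. My lineages are the scaffolds, and minute 40 is the short blood test. They will look uniformly dim, so I expect little relationship, and could wrongly decide that σB doesn't matter. Unlike the scaffold tester, I can't just add a later reading, because the challenge has to move too.

CCCP reaches half-maximal signal in about 20 minutes and then subsides. MPA takes about 190 minutes and stays high, probably because it acts indirectly through guanine nucleotide depletion. I'll run MPA alone for at least 10 hours and find where induction stays above 90%. Provisionally, peroxide will arrive at seven hours, and I'll average the last five plateau frames before it, minus baseline.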